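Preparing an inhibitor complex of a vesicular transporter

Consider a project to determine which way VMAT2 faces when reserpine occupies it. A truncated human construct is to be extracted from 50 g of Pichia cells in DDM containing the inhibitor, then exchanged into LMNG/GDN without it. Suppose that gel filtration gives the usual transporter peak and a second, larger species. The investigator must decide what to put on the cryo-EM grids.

The right sample is the larger species after a further incubation with 100 µM reserpine for 2 hours on ice. Frozen directly, it gives a vacant, lumen-facing transporter. Treated after purification, it gives the reserpine complex, open to the cytoplasm, despite the absence of a proton gradient.

Its size reflects host cytochrome c oxidase, whose association with VMAT2 is promoted by early reserpine through an unresolved mechanism. The shift is thus no measure of binding or self-assembly. Look for a yellow color and multiple gel bands, and confirm the identity by mass spectrometry against the Pichia proteome. The complex is worth keeping because it reaches about 3 Å, whereas the lone transporter gives a poor map.

Since laboratories differ in their outcomes, determine occupancy locally. Remove free drug from aliquots taken before and after incubation, quantify reserpine by LC-MS, subtract the micelle background of a nonbinding mutant, and divide by moles of transporter. Include the unshifted peak, which cannot be presumed vacant. Use both additions routinely, the first to obtain the particle and the second to load it.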